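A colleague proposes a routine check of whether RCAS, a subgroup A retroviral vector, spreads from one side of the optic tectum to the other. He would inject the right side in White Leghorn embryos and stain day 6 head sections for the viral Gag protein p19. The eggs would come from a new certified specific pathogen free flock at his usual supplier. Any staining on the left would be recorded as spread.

Review: Staining on the left would not yet demonstrate spread. Uninjected embryonic brain stains for Gag in some certified White Leghorn flocks, and a familiar supplier does not clear a new flock. He should first stain every fifth tectal section from about eight uninjected day 6 embryos, including infected and secondary-only controls. With no background and working controls, he can accept spread that recurs across injected embryos. If any uninjected embryo stains, he should move to a flock that passes this screen or validate anti-RSV A antiserum and score with that.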